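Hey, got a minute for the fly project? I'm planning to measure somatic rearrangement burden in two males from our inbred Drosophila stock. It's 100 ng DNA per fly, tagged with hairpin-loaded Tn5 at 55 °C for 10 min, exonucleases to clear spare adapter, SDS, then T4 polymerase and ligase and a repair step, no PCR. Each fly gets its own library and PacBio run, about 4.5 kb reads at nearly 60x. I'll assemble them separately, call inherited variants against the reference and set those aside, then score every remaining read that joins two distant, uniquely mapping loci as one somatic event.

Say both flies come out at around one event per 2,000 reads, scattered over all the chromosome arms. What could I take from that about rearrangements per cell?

Let's convert that rate first. One junction per 2,000 reads of 4.5 kb is one per 9 Mb. With roughly 300 Mb of mappable diploid genome, that implies about 30 junctions per cell, or around 900 reads per fly. That would be an extraordinary load for ordinary tissue. Even one junction per cell would give only about one read in 60,000.

Now compare what the preparation could make. Your 100 ng becomes roughly 20 billion fragments, around nanomolar in a typical reaction, and you incubate them with polymerase and ligase. Tn5 won't cap every end with a hairpin, because some ends come from extraction breaks or incomplete transposition. T4 polymerase can blunt those, and ligase can join two unrelated fragments. If each has a hairpin at its far end, the product is a closed, exonuclease-resistant template that sequences perfectly well. Your earlier digestion may remove many free ends, but it would have to be extremely thorough, since just 0.05% chimeric molecules explains the whole result. Skipping PCR doesn't prevent this. The products would be scattered across all arms, and similar in two identically prepared flies.

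Depth won't separate them from real events either. Your 60x represents about 30 diploid genomes sampled from a few hundred thousand, so a real rearrangement confined to a small clone appears once, just like a chimera. Subtracting inherited variants removes neither.

You could therefore take about 30 junctions per cell only as a rough ceiling on detectable events. Library chimeras are the likelier source, and the true burden could be near zero. Before interpreting it, mix fly DNA with an equal amount from a distant species before tagmentation and count cross-species junctions. Random joining should give roughly two of those per fly-to-fly artefact. Only a clear excess over that background, or junctions confirmed in independent molecules with different endpoints, would support somatic rearrangement.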